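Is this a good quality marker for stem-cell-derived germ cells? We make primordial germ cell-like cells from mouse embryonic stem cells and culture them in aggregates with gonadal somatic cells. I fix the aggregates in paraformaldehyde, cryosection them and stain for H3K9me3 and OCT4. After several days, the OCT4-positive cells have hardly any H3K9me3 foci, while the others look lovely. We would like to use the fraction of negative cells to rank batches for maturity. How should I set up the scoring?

First find out whether those cells are really negative. Germ cells in E11.5 mouse embryos keep H3K9me3, with some reduction, yet can look empty in conventionally fixed sections beside perfectly stained somatic cells. Your score might therefore rank batches by their response to fixation. The embryo evidence is modest and may not transfer to aggregates, so test one batch in parallel preparations.

Fix part of it in ice-cold 4% paraformaldehyde. Three hours suits E11.5 tissue and is a starting point for yours. Stay with cryosections, as paraffin gives erratic H3K9me3 staining. Thaw the slides and clear the embedding medium with PBS.

Now comes the decisive step: fix the sections again, on the slide, for 30 minutes at 37 °C. I would reuse the 4% formulation. Keep both the time and the temperature, since their separate contributions are unknown. Give a second slide ten minutes at room temperature as an insufficiently fixed reference. Rinse both in PBS and leave out heat retrieval, which cryosections do not need.

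Block with 2% BSA and 5% donkey serum in PBS for half an hour at room temperature. Apply both primaries overnight at 4 °C, followed by secondaries and DAPI.

Use the unfixed remainder for drying-down spreads. Start with six minutes in a trypsin-like enzyme at 37 °C, and wash in PBS containing 5% serum. Let the cells dry slowly on slides wetted with 1% paraformaldehyde and 0.15% Triton X-100 at pH 9.2, then stain them.

Keep imaging settings fixed and compare mean intensity between cell types, over the whole nucleus and in above-background areas of dense DAPI. Avoid simply counting foci, because germ cell pericentromeres cluster less. Don't let HP1 or ATRX settle the matter either, as spreading can extract them.

Accept a negative only when extended fixation and spreads agree. If the signal returns, drop the negative fraction as your score.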